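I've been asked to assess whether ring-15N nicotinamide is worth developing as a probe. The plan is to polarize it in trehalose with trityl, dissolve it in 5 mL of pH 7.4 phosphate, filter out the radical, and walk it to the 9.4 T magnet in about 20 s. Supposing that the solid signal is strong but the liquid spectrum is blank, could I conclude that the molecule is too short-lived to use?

Most people would suspect relaxation by leftover radical, but the filter removes that before the walk.

What bothers me is that I'd be judging a molecule after an unobserved stretch at low field, with its labelled ring nitrogen exposed to solvent. Such sites can relax very quickly there, while looking respectable inside a spectrometer. The rate can depend on pH even where the site is almost wholly unprotonated, perhaps because protons keep hopping on and off. Nobody has proved that.

For my neutral sample, the low-field T1 could be around 2.5 s, an indirect estimate. The walk would last eight lifetimes and leave under 0.1%. A blank would therefore tell me only that this delivery failed, and I might discard a usable probe.

The useful fact is that ring-15N nicotinamide can make the trip in ordinary water at pH 12–13, without a protective additive or carrier magnet. Its lifetime is still improving between pH 9 and 13, although its pKa is 3.35. I won't order D2O, which doesn't rescue neutral transfer and can reduce T1 and polarization in base.

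Other labs' experience is mixed, so I'll pair the phosphate run with one in 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, at pH 13. I'll keep base out of the stock to avoid hydrolysis, confirm pH 12–13 after dissolution, and detect directly. If the buffer is to blame, that run should show a peak near 300 ppm.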